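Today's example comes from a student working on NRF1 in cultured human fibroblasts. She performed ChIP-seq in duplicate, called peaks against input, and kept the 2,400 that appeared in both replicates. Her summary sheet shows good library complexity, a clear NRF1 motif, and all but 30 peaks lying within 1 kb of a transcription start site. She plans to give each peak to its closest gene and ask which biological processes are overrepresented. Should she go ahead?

Yes, she should. Think about when proximity misleads us. A factor sitting on a distant enhancer may regulate a gene several genes away, so the closest start site gets credit that belongs elsewhere. When many peaks lie more than 5 kb from any start site, those mistakes can hide whole processes. We would then use supported enhancer-gene links, leave the enhancers at their original widths, and send every unlinked peak to its nearest gene so that no signal is thrown away.

Now look at her summary sheet. Only 30 of 2,400 peaks are even 1 kb from a start site. These are promoter peaks, and a map with enhancer links would assign them to the nearest gene anyway. Building one could change about one percent of her assignments at most.

So she keeps her plan. She assigns each peak to the closest start site, tests GO biological processes with a tool such as Poly-Enrich, which accounts for how much sequence belongs to each gene, and reports the terms with a false discovery rate below 0.05.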